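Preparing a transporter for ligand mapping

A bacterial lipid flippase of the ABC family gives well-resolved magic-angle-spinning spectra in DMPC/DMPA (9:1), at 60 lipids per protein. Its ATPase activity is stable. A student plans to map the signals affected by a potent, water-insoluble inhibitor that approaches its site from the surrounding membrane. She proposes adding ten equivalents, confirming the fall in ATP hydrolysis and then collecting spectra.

She should be prepared for almost no fall. A bilayer can sustain an enzyme while concealing its drug sensitivity, perhaps because the drug enters the acyl-chain region poorly. Compared with native-like POPE/POPG, DMPC/DMPA can raise the effective dose by a factor of about thirty. This factor rests on sparse evidence and must be determined for each new pairing.

The essential step is to vary lipid and dose together. Reconstitute the flippase in POPE/POPG (4:1) as well, again at 60 lipids per protein. Incubate both preparations for one hour at room temperature with inhibitor ranging from one to at least 300 equivalents. Report each rate as a fraction of the corresponding solvent control.

With R inhibitors and L lipids per protein, the drug's membrane mole fraction can reach R/(R + L). At 300 equivalents this is 83%, so lost activity might reflect aggregation or membrane damage. Choose whichever lipids allow inhibition with little compound. Before mapping, verify basal turnover and the spectral fingerprint, and collect an inhibitor-free reference in those same lipids.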